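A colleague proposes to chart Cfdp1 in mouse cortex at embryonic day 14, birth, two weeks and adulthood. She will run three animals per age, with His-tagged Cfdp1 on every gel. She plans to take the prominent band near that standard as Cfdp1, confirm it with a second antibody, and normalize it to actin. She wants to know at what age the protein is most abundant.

The sampling is reasonable, but the rule for choosing the band needs replacing. Two Cfdp1 antibodies can both show a signal around 50 kDa, close to the His-tagged protein, yet the band that weakens in mouse knockdown cells lies around 45 kDa. The upper signal most likely reflects cross-reaction, so her chart could describe a different protein. The case is not airtight, since the blots behind it are unquantified and involve just one knockdown line. She can check it before using any cortex.

She should deplete Cfdp1 in a mouse line such as Neuro-2a and verify the loss of RNA. A knockout label is no substitute, as such lines can retain full-length transcript. Partial depletion may do, but it can shift housekeeping transcripts, so total protein staining should replace actin.

The essential blot carries equal loads of control and depleted lysate beside cortex. She should probe it with antibodies against unrelated regions, preferably including both ends, and have one raised if needed. Each band gets its own verdict, including those she can barely see. Success means that the same band drops with every antibody while the stain is even.

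Untagged recombinant protein should be her guide to position. FLAG, which is acidic, slows this protein disproportionately, while it is still an open question whether His contributes to the misleading match. Her tagged standard can stay as proof of antibody recognition.

If an immunogen varies between species, she should also probe extract from a divergent species, enriched on Phos-tag agarose if necessary. A conserved-region antibody should find the candidate in both species, and the species-specific one only in its match. That would leave its other bands unvalidated.

She should chart the band that drops, and treat an unchanged prominent band as probably off-target. If no band drops, the developmental series should wait.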